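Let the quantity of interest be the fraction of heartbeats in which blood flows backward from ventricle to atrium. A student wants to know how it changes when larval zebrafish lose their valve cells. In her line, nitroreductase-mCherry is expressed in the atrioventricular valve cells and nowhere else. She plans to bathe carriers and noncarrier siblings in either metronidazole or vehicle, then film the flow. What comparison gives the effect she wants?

Start from what kills a cell: it must both receive metronidazole and contain nitroreductase. A bath supplies the drug throughout the larva, leaving the expression pattern to determine where ablation occurs.

In a simple additive description, the drug-minus-vehicle difference in carriers is C = V + E + D. Here V is the effect of losing valve cells, E is the effect of losing expressing cells elsewhere, and D is the drug's effect without the enzyme. In noncarriers, the corresponding difference is N = D. Subtraction gives C − N = V + E.

With a promoter such as gfap, which is active in both heart and central nervous system, E cannot be separated from the cardiac term by these groups. This student's enzyme is confined to the valve. However widely the drug travels, there are no other expressing cells to kill, so E = 0 and C − N = V.

She should bathe the four groups as planned and report the change in backflow among carriers minus the change among noncarriers.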